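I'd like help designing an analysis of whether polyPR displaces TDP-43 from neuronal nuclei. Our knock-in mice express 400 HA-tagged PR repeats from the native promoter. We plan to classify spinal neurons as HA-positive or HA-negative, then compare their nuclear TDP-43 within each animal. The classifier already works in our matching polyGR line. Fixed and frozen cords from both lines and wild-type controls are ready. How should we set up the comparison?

Plan to compare genotypes, because you will probably have no HA-positive group. Long, endogenously driven polyPR can be invisible in sections despite clear staining of identically tagged polyGR. Your classifier would then label expressing neurons as negative. Anti-PR can fail alongside HA, as it also needs accessible epitope.

1. Confirm the transcript with RT-qPCR between a shared upstream exon junction and HA. Express it as 2^(−ΔΔCt), relative to a housekeeping gene and the polyGR mice.
2. Confirm the protein. Homogenize frozen cord in RIPA with 2% SDS, sonicate, and spin at room temperature for 20 minutes at 13,000g. Assay the supernatant by PR electrochemiluminescence sandwich immunoassay against wild-type and polyGR extracts.
3. Test both stains on spare sections, since my expectation comes from few lines. Classify cells only if staining exceeds wild type.
4. Otherwise, select neurons by an independent marker such as ChAT. Measure nuclear-to-cytoplasmic TDP-43 blind to genotype, and compare per-mouse means with wild type.

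With positive lysate, you can describe TDP-43 in polyPR-expressing mice, while stating that the cells containing polyPR remain unidentified.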